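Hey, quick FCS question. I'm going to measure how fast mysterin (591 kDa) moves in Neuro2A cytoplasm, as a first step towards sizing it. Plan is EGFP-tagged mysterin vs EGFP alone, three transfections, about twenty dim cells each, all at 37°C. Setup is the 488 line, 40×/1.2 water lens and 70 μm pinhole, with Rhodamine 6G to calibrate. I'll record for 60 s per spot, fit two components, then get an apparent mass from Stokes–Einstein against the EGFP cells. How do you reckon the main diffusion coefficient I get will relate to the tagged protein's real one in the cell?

I'd start with transit time. EGFP diffuses at roughly 25 μm²/s in cytoplasm, so a fusion of about 620 kDa should manage at most 9, and perhaps 2–5 with assembly or hindrance. With a 0.2 μm beam waist, that means about 1–5 ms in the focus. Sixty seconds covers over ten thousand transit times, and EGFP flicker is mostly fast enough to fit separately.

Could bleaching cut those transits short and inflate the coefficient? At around a microwatt, I estimate that EGFP survives a few hundred milliseconds in the focus, so only a percent or two would bleach per crossing. Immobile molecules would fade in the first seconds, and depletion of the cell's pool would cause a slow drift. I'd discard the initial decay and detrend, since both are far slower than the main diffusion signal. An unchanged transit time at half power would confirm this.

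I'd also use Rhodamine 6G's coefficient at the calibration temperature, roughly 410 μm²/s at 25°C or 550 at 37°C. Any error there scales absolute values but cancels against EGFP.

I expect your main coefficient to be close to the real one for the mobile tagged protein, within roughly 20–30%. The derived mass remains apparent, because shape, crowding and binding also slow diffusion.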